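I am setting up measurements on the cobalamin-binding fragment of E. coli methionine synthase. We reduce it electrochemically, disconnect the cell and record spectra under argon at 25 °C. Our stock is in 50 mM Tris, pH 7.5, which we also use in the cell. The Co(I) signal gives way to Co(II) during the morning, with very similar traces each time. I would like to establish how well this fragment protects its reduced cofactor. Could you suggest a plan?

Build the plan around a comparison of buffers. So far you know how the fragment behaves in Tris, and further repeats will only sharpen that number. In the photoreceptor CarH, bound Co(I) decays to Co(II) faster in Tris than in phosphate, even anaerobically. Whether your fragment does the same is unknown, so test it directly.

1. Split one preparation. Exchange half into 50 mM sodium phosphate and 100 mM NaCl at pH 7.5, a reasonable but unoptimised starting recipe. Use thorough desalting or dialysis, because a tenfold dilution would leave 5 mM Tris.

2. Put the other half through the same procedure into Tris. Match the pH at 25 °C, and adjust the salt to match ionic strength. Keep degassing, reduction and light exposure identical.

3. After disconnecting the cell, record the loss of Co(I) near 388 nm and the growth of Co(II) near 475 nm. For exponential traces, fit A(t) = A∞ + ΔA·exp(−kt). The half-life is ln(2)/k.

4. If the rates differ, add increasing amounts of degassed Tris to phosphate samples at constant pH and ionic strength. A rising rate implicates the Tris, although it does not separate direct reaction from impurities or an effect on the protein.

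5. Freeze samples at intervals for EPR. Co(I) is silent, so a Co(II) signal should appear as the 388 nm band fades.

6. Inspect the product before changing your argon line. A superoxo EPR signal or Co(III) absorbance at 352–359 nm points to air. Persistent Co(II) argues against a substantial leak, without excluding traces of oxygen.

Use whichever buffer preserves Co(I) longer for subsequent work, and give its identity, concentration, pH and temperature with the half-life. Even that value is only a lower bound on the protection the fragment can offer.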